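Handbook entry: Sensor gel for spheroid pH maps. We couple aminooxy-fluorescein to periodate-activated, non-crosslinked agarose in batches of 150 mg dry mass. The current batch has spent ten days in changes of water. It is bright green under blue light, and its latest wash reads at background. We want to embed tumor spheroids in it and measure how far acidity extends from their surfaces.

Purify the batch with solvents first, because weeks in water can leave much of its dye unbound.

1. Rinse with acetone, then dissolve completely in 20 mL DMSO to dismantle the gel.
2. Precipitate with acetone, filter and soak overnight in 200 mL acetone to extract dye.
3. Rinse, dry and recast. Photobleach several spots, since clean washes can miss slowly escaping dye.
4. Watch for 500 seconds, and once for 1–2 hours. Returning fluorescence means mobile dye, so repurify. Check every batch, because few dyes have been tested.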